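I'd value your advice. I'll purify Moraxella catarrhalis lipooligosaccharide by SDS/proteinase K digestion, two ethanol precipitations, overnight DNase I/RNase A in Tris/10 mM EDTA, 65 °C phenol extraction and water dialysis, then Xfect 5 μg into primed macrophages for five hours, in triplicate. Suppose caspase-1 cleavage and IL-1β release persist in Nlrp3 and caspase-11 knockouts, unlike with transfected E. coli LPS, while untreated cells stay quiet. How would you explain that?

My first explanation would be bacterial DNA in the LOS activating AIM2.

The step that bothers me is the digestion in 10 mM EDTA. DNase I needs magnesium and calcium, so with those chelated it will do very little, even overnight, although RNase A will still work. Would anything else remove the DNA? It precipitates in ethanol, can follow LOS into the aqueous phase of the phenol extraction, and is retained during dialysis. Even a few percent of your 5 μg would be roughly 100 to 200 ng, which Xfect would deliver into the cell.

AIM2 then activates caspase-1 through ASC, needing neither NLRP3 nor caspase-11. That fits your knockouts, whereas clean E. coli LPS needs both for IL-1β release. Quiet untreated cells can't tell us which component of the preparation is active.

I'd remove the EDTA, redigest with magnesium and calcium, repurify, and confirm that the DNA is gone. Then compare both preparations, with an Xfect-only control and ideally Aim2 knockouts. I'd expect the cleaned LOS to behave like LPS.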